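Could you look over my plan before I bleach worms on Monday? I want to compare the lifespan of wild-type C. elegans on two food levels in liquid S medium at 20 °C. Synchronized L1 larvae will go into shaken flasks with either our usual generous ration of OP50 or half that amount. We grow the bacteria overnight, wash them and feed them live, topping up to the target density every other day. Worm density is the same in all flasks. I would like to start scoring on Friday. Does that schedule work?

Yes, your schedule is reasonable. Halving the food from L1 is a concern when the bacteria have been heat-killed, probably because heating destroys nutrients that larvae need. Such food can leave so little margin that a twofold dilution causes dauer arrest. Your OP50 is live, and a generous live ration tolerates far more dilution than you propose. You can start both groups at L1 without a ration pilot or a separate rearing phase.

1. Bleach on Monday and let the eggs hatch overnight without food.
2. On Tuesday, divide the L1 larvae at random among replicate flasks at the two rations.
3. Keep volume, shaking and temperature equal, and top up the food as planned.
4. On Friday, make the usual check for adulthood and call that adult day zero. Handle progeny identically in both groups.
5. Score survival every two or three days from coded flasks, censoring lost or injured animals.

Compare the Kaplan-Meier curves with a log-rank test, and repeat the experiment with independently prepared cohorts.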